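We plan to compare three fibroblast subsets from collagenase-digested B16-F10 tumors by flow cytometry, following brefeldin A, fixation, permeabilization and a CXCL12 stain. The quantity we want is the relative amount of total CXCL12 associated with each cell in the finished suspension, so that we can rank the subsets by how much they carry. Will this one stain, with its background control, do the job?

Start from what the antibody can reach. In a permeabilized cell, it binds both internal protein and protein on the outer membrane. Call the resulting signals I and S, and the background B. The measured fluorescence is then F = I + S + B, which gives F − B = I + S.

Trouble comes when someone reads that sum as evidence of synthesis. In B16-F10 digests, CD34-low αSMA-low fibroblasts are bright for CXCL12 mainly because of S. A claim about producers therefore requires a parallel stain of intact cells, with independent support such as transcript data for any mostly surface-stained subset.

Here, however, the requested quantity is total cell-associated CXCL12 in the suspension, and that is what I + S represents. A molecule counts whichever side of the membrane it occupies, whichever cell made it, and whenever it became attached. Separating the terms would leave the ranking unchanged.

Run the single permeabilized stain, subtract each subset's background, and report the ranking as total cell-associated CXCL12.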